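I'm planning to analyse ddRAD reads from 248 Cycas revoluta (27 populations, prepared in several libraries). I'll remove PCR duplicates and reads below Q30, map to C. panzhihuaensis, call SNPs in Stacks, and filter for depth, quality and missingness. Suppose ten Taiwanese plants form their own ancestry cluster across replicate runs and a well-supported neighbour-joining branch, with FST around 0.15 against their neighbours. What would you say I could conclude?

Ancestry clustering, the tree and FST all draw on the same genotypes, so their agreement shows a strong signal without identifying its source. One possible source is library preparation, since differences in size selection and depth alter which loci are recovered and how often heterozygotes are missed. However, 248 plants in several libraries implies dozens per library, and a library effect should mark that whole set. To isolate just ten plants at an FST of 0.15, it would need to be largely confined to them and to distort many calls that survived filtering. That is unlikely unless they were processed separately or had unusually poor DNA, which the sample sheet and depth records will show.

Duplicate removal deserves a check because independent ddRAD molecules share the same restriction-defined ends. True PCR duplicates can be recognised only with random molecular tags. Without tags, the step should be omitted, because it would discard most genuine depth. That damage would be obvious and widespread, however, and would be a poor explanation for one discrete cluster.

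Close kinship is the more credible alternative to an old lineage. Cycads produce offsets and often disperse seed over short distances, so ten clones or siblings could form a well-supported branch with this much differentiation. Pairwise relatedness, followed by reanalysis with one plant per family, would test that directly.

The likeliest reading is that the ten plants are a real, moderately differentiated genetic group. That conclusion is reasonable provided they separate from other plants in their own libraries, have ordinary depth and missingness, and are not a single family. They could then be described as a candidate cryptic lineage worth conserving. These results alone would not establish a separate species, reproductive isolation or an ancient split, because drift in a small population can also produce an FST of 0.15.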